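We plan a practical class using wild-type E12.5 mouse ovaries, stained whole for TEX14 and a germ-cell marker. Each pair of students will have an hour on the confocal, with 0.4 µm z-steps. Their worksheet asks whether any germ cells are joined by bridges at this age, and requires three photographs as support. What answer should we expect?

You are relying on a probe that recognises only part of its target population, which misleads whenever the unseen part affects the conclusion. Antithrombin, for instance, binds only some 3-O-sulfated sugar motifs, so cells can lose its staining while keeping most of that modification.

Your students will miss bridges too. TEX14 builds up slowly, labelling about half of RacGAP-positive bridges at E12.5 and about 90% at E14.5. Anyone comparing numbers across those ages must count with RacGAP and treat TEX14 as maturity.

Your worksheet, however, asks only whether any exist. The labelled half supplies plenty, and finding the rest could not change the answer. Expect a yes, and use TEX14 as planned. Have students photograph signal about 1 µm wide between two germ cells, which at this age will often be patchy.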